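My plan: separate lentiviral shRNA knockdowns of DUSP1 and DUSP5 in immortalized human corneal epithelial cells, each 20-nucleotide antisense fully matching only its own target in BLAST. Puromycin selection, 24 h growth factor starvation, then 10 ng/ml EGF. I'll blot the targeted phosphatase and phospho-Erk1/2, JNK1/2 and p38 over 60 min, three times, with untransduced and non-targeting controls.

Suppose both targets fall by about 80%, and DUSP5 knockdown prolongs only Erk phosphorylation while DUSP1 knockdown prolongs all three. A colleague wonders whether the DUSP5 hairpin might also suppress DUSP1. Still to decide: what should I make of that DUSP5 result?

If the DUSP5 interpretation proved wrong despite clean controls, the unseen step would be the hairpin silencing something else. A non-targeting hairpin has a different sequence, BLAST does not exclude short seed matches, and blotting only the intended phosphatase would miss a fall in DUSP1.

For DUSP1 loss to explain the result, however, it would have to be large enough to prolong Erk phosphorylation while leaving JNK and p38 untouched. The DUSP1 knockdown shows that both stress kinases respond detectably to its loss in these cells. Partial suppression is an unlikely way around this, because DUSP1 acts on p38 and JNK at least as readily as on Erk. A slight reduction remains possible, but one large enough to drive the Erk effect should have left that wider signature.

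An unrelated off-target transcript could also affect Erk. That would require the hairpin to reproduce by chance the very pattern expected from its confirmed 80% depletion of DUSP5, an Erk-selective phosphatase. A second hairpin or a resistant rescue construct would formally test this, but nothing in the results points toward it.

The result is best read as an on-target effect: DUSP5 limits the duration of EGF-induced Erk phosphorylation in these cells, with no detectable effect on JNK or p38, whereas DUSP1 restrains all three. Probing the existing DUSP5 knockdown lysates for DUSP1 would answer the colleague directly. It will most likely be preserved, or even somewhat increased, since sustained Erk activity promotes its expression.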